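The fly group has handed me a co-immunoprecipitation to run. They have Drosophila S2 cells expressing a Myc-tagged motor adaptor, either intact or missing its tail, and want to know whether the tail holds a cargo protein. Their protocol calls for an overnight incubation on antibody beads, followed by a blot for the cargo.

Most people would add a protease tablet, keep everything cold and compare bands. But tablets inhibit proteasomes poorly, so the tailless adaptor could vanish overnight and pass for a nonbinder. I'll supplement every lysate and binding buffer with fresh MG-132 at 20 µg/mL as well. The evidence is slim and comes from mammalian extract, so I'll first check it against DMSO, blotting whole reactions with beads before and after incubation. Unless after divided by before is near one for both adaptors and the cargo, I'll shorten the incubation before interpreting anything.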